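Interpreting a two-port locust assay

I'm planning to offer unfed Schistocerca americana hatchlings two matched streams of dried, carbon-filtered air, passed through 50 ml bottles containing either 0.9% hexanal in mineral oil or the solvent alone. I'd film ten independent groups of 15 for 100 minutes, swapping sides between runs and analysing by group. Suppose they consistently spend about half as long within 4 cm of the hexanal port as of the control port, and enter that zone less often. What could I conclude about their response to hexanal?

Mineral oil is a mixture of heavy hydrocarbons with very little vapour at room temperature, which is why it is used to release volatile compounds gradually. Air passing through your test bottle picks up hexanal, while the oil contributes almost nothing. Could a trace odour from the oil still matter? Both bottles contain essentially the same amount, so it would reach both ports equally and would not produce a consistent twofold difference. Swapping sides also takes care of a preference for one end of the arena.

You could therefore conclude that unfed hatchlings detect and avoid hexanal at this dose, relative to the solvent control. Fewer entries suggest that they are deterred from approaching, and time per visit would tell you whether they also leave sooner. Ten independent groups are the right units for analysis, since hatchlings within a group can influence each other. Report the paired difference in occupancy with its confidence interval, and describe the stimulus as air passed through 0.9% hexanal in oil, because the airborne concentration is much lower.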